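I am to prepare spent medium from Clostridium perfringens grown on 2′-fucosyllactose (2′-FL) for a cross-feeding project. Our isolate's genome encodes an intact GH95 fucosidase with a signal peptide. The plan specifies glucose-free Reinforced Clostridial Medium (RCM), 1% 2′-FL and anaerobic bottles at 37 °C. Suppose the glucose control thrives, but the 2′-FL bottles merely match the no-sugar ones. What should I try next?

A poor inoculum would be everyone's first guess, but thriving glucose bottles would dispose of that. What I notice is that I would have asked the question in just one environment. A working pathway can go unseen in one environment and be obvious in another, so failure there doesn't locate the fault in the cell. If I forgot that RCM is itself a variable, I might discard a suitable isolate or spend weeks investigating a sound enzyme.

The genome helps me choose. GH95 alone would say little, because an internal enzyme needs a fucosyllactose transporter to supply it, so both location and transport need checking. Ours is predicted to be secreted, and should reach the sugar either way. That points towards the broth. C. perfringens can appear negative in RCM and still consume 2′-FL in yeast-Casitone medium, although the reason is unknown.

I'll therefore run the two side by side for 48 hours, with separate controls, and examine the supernatants by thin-layer chromatography. If both lactose and fucose pile up, I have shown only cleavage. I'll collect spent medium from whichever base shows 2′-FL disappearing together with extra growth or fermentation acids.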